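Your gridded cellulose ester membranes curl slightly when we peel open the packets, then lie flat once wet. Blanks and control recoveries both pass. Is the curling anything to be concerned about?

No, slight curling that disappears on wetting is normal, and you can carry on using them. Cellulose ester membranes are thin and respond to changes in humidity, so they often bow a little when the packet is opened. What matters is that they lie flat in use, and your passing blanks and recoveries show they are performing properly.

If the curl makes them awkward to position, let the packets reach room temperature and open each just before use. Centre the membrane grid side up with smooth, blunt forceps, on a support moistened with sterile water or buffer, and let it settle before fitting the funnel. After filtering, roll it onto the agar from one edge to avoid trapping air.

It would only need following up if membranes began to crack, wet unevenly or lift off the agar during incubation. In that case, set the box aside and send us the lot number and a photo.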